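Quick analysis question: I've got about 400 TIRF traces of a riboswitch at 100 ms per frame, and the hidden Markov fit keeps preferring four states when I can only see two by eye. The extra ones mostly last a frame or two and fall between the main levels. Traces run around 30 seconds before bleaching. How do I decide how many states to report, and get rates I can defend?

I'd report two states unless the extras survive a test for camera blurring. A transition partway through a frame gives an intermediate FRET value, and hidden Markov fits readily turn those frames into states, even with BIC or similar penalties.

Simulate 400 two-state traces in continuous time with your approximate rates, average into 100 ms frames, add realistic noise and bleaching, and analyze them identically. If the fit again prefers four states with similar occupancies, you have no evidence for more than two. If the real data contain more or longer intermediate dwells, exclude acceptor blinking and record at 20 to 30 ms. A real intermediate keeps its lifetime in milliseconds, whereas blur stays about one frame long.

For rates, fit one two-state model globally, truncating traces before bleaching and retaining those without transitions. Convert the transition matrix to rate constants, and bootstrap whole molecules for confidence intervals. Check that this recovers your simulated rates. If dwells average under about five frames, use faster imaging or a method that models frame averaging. If they approach your 30 second trace length, treat unfinished dwells as censored.

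Finally, plot dwell survival curves on a log scale. Clear curvature can reveal kinetic states sharing one FRET level, which is common in riboswitches.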